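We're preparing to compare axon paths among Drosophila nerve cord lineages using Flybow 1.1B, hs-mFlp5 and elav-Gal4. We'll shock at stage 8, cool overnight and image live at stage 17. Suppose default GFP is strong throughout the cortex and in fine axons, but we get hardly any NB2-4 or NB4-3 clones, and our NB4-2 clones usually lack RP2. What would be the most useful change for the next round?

Many people would blame the driver, but strong GFP across the cortex and in fine axons argues against poor expression. Consider instead that you set off the label at one moment and rely on its being inherited by families of cells that start at different moments. If it becomes fixed only after a founder starts work, the oldest offspring can precede it, and late founders can miss it altogether.

That would explain both disappointments. Recombination probably occurs in the delaminated neuroblast, often after its first division, although this is inferred from the clones recovered. NB2-4 and NB4-3 delaminate late, and RP2 comes from the first division of NB4-2. Shocking everything still earlier, to catch the neuroectoderm, would leave you short of the same lineages, and you could mistake RP2's absent axon for a real difference in projections.

Keep a stage 5–8 cohort for NB4-2 and the other early lineages. Add a separate cohort shocked only at stage 11, about 6–7 hours after laying at 25°C. Start with 28 minutes at 37°C, hold it for 20 hours at 14.5°C, and rewarm for two hours at 25°C. If either late lineage stays scarce, move the shock toward its delamination time. Expect RP2 only rarely even from the early cohort, and identify NB4-2 by its cluster and remaining axons. If your comparison needs first-born projections, obtain them by DiI labeling in the neuroectoderm.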